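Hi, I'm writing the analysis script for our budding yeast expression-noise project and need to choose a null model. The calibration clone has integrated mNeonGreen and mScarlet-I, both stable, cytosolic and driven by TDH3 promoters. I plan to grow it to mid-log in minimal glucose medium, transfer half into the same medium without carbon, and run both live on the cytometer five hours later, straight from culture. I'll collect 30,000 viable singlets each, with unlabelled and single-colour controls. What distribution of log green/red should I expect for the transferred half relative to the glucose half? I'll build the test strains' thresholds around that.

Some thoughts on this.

What would I normally expect? Matched promoters cancel shared variation, leaving a narrow, roughly Gaussian log ratio. Stable proteins should preserve that after growth stops. But fluorescence only tracks abundance if brightness per molecule is similar across cells. Is that true after carbon removal?

Probably not. Yeast need energy to pump out protons, and minimal medium is acidic. Without glucose, cytosolic pH can fall to around 6 or below. The pKa of mNeonGreen is about 5.7, against about 5.4 for mScarlet-I. I therefore expect green to dim more. You measure live cells straight from culture, so that effect will be present in the cytometer.

Does maturation matter? The slower red protein can catch up once synthesis falls. That should also lower the ratio, but fairly uniformly. What about autofluorescence, spillover and dead cells? Strong TDH3 expression, your controls and viability gating make those small concerns.

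Could I just recentre the glucose distribution? Only if all cells acidify alike, and I doubt they will. Abrupt withdrawal catches cells with different respiratory capacities and reserves. Some may maintain their energy supply and pH, while others arrest and acidify further. Both can remain viable. Near the pKa values, those states would give different colour ratios with no difference in expression.

So I expect the transferred half to have a lower, broader log green/red distribution, quite possibly with two peaks. One would lie nearer the glucose peak and the other further toward red. I am fairly confident of the shift, and less sure that the peaks will separate cleanly.

I would use the starved calibration clone's empirical distribution as the null, allowing two components. Before fixing thresholds, clamp an aliquot of each half to neutral pH. If the extra spread collapses, it reflects pH and should not count as expression noise.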